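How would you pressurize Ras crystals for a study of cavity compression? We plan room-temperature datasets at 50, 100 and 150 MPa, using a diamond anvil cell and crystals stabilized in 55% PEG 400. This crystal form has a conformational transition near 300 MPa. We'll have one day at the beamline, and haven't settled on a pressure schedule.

Whenever a crystal has a second conformation available, I check whether the experiment will force it to switch. A rushed switch can erase diffraction, probably by leaving different conformers scattered through the lattice. That is why Ras crystals bound for 500 MPa first spend a night near 200 MPa.

The trouble requires reaching the transition, however, and your highest point is only halfway there. Over your range the cell just shrinks smoothly, so an overnight hold would gain you nothing.

Compress steadily to each pressure in turn, let the pressure and cell dimensions stabilize, and collect. Measure the cavities against an ambient structure in the same medium, and keep your one-day booking.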